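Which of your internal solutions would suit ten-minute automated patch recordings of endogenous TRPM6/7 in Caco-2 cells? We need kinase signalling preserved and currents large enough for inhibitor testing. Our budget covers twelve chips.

I'd start with a low-MgATP caesium internal, containing (mM) 120 caesium glutamate, 8 NaCl, 10 EGTA, 10 HEPES, 1 MgATP and 0.1 NaGTP, pH 7.2, with no extra magnesium. Kinases need MgATP, but native TRPM6 only partly protects the current from it. Expect to keep most of the current at 1 mM and to lose over half at the usual 4 to 5 mM, though sensitivity may differ in Caco-2, so this is a compromise to validate. Add nucleotides fresh and avoid fluoride if seals allow, since it binds magnesium and inhibits phosphatases.

I'd spend the chips like this:

1. Use two to optimise dissociation and sealing. Hold at 0 mV, ramp from -100 to +100 mV every two seconds, and measure at +80 mV.
2. Use three to compare 0, 1 and 2 mM MgATP, within each chip if possible. Choose the highest concentration giving a stable current large enough to test by about six minutes, and check a known kinase-dependent response. Set wells per inhibitor from the amplitude and scatter in that solution.
3. Use six for inhibitors, with time-matched vehicle wells and 10 µM NS8593 at the end to define the blockable current. Apply one concentration per well, as run-up leaves little time.
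4. Keep one for repeats.

If currents are too small, remove bath magnesium first. Failing that, use a nucleotide-free internal with 5 mM EDTA, which suits direct blockers but sacrifices kinase activity, so test signalling by pretreating intact cells. Perforated patch preserves signalling best, but retains cellular magnesium and will probably leave too little current for screening.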